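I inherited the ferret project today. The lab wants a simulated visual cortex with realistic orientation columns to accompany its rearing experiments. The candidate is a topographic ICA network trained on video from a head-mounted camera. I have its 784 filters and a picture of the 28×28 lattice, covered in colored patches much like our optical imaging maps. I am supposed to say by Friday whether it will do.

What would make those patches columns? Ferret cortex is smoothly retinotopic, so a patch of cortex corresponds to a patch of visual field. This lattice is only locally retinotopic, and distant patches with orthogonal preferences may watch the same pixels. I need to fit Gabors, drop poor fits, and plot each unit at its fitted center, colored by orientation, unsmoothed. Then I'll test whether similar orientations cluster there more than when shuffled among the same centers. I expect salt-and-pepper. Unless domains survive in visual space, I can't recommend the network.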